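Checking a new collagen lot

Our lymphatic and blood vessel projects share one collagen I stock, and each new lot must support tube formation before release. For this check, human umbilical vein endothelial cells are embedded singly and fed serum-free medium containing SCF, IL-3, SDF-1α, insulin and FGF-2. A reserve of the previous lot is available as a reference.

Adding anti-regression drugs by reflex could make a poor lot look acceptable. Forskolin, IBMX, SB239063 and tubacin are called for when dermal lymphatic cells are grown in this medium, where they otherwise form mostly cords. Umbilical vein cells are blood endothelium, so proceed normally.

1. Cast both lots with one cell batch, so that only the collagen differs.
2. Feed the five factors alone, because they support tubes from these cells.
3. Fix at 72 hours and compare lumens and tube area, since release requires matching the reference.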